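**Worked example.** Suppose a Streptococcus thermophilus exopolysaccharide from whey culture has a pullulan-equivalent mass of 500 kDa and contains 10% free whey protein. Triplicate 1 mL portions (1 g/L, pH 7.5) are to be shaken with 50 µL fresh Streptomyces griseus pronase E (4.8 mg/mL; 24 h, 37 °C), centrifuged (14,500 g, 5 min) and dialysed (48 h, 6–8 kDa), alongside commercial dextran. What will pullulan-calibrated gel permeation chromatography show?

The first question is whether pronase does anything to the sugar chains. Its proteases cannot cut glycosidic bonds, and because your whey protein is free, digesting it removes no links holding the polymer together. A crude preparation could contain glycosidases, but shifting the peak would require an internally cutting enzyme that recognises this particular heteropolysaccharide, which is unlikely. A day at pH 7.5 and 37 °C causes negligible chemical hydrolysis, and shaking is too gentle to break the chains. Keep the mixture clean to avoid microbial growth.

The enzyme itself is the more likely leftover. You add 0.24 mg to remove about 0.1 mg of whey protein, and intact proteases of roughly 20–50 kDa will neither pellet nor cross the membrane. Much will digest itself, and the remainder should elute well after your polymer. The polysaccharide stays dissolved during the spin and is retained in dialysis, although it may become slightly diluted.

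You should see the main peak essentially unchanged at about 500 kDa pullulan-equivalent, with the dextran also unchanged. The whey protein signal should largely disappear as its peptides dialyse away. A small late peak from residual pronase may remain, which an enzyme-only blank will identify so you can exclude it from the mass averages.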